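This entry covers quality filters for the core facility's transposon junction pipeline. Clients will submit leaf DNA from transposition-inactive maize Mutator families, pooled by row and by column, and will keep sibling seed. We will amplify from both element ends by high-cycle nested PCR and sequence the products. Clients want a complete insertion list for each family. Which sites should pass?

Each junction is amplified separately, and about a quarter of sites show only one. Amplification differences or failed alignment could be responsible.

1. Sum both ends without requiring typical abundance, because insertions span a several-hundredfold range.
2. Call sites present in exactly one row and one column, sampled from opposite leaves. Counts detected in both usually agree within twofold.
3. Test about 20 one-ended or weak calls alongside 20 strong ones by locus-specific PCR, using several siblings because insertions segregate.
4. Pass that class if it confirms comparably often. Otherwise, raise the read minimum.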